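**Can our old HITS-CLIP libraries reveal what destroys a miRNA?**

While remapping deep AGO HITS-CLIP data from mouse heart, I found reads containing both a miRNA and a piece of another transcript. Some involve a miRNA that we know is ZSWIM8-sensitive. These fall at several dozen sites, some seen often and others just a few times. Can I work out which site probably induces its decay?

**Best answer**

These reads arise when a miRNA gets ligated to its target inside AGO. They demonstrate contact, but their frequency depends on expression and ligation, so keep the rare ones.

Select duplexes with a flawless seed match, seven or fewer consecutive mismatches afterward, and an unbroken stretch of at least six pairs in the miRNA's last 13 positions. Both paired regions must be conserved, with positive vertebrate phyloP. Order them by hybridization energy using only the miRNA's 3′ portion, lowest first. Others have had uneven results, so try this on known triggers too.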